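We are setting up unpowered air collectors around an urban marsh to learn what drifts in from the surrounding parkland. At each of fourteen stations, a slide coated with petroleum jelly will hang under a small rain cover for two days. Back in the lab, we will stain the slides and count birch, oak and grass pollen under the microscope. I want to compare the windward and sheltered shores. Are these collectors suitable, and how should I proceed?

Yes, keep the greased slides. Sticky collectors become a concern when the catch must be extracted and amplified, as in surveys of airborne vertebrate DNA. In that work, greasy gauze can yield fewer taxa and adhesive seals give off-target bands, so dry cotton with DNeasy Blood & Tissue is the better starting point. You will identify grains by eye on the slide. There is no extraction or PCR to disturb, and the coating usefully holds the pollen in place.

Spread a thin, even film over the same marked area of every slide. Mount them at a common height and orientation, expose both shores over the same two days, and carry them home in a closed box. Include an unexposed coated slide to reveal contamination during handling.

Stain them as planned and count the same number of traverses on each at about 400 times magnification. Divide each count by the area examined and the exposure time. Compare the shores in grains per square centimetre per day, and describe the values as deposition, since you have not measured air volume.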